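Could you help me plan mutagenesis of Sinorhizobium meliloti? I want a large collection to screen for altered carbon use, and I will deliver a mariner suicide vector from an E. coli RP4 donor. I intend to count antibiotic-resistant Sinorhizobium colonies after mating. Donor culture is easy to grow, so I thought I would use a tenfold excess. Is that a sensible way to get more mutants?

Test that excess before relying on it. In E. coli, it sharply reduces recoverable recipients and can lower yield, because ordinary suicide vectors lack the entry exclusion that protects against donor transfer machinery. Delivering the exclusion gene trbK improves mariner yield in one strain each of E. coli, Klebsiella michiganensis and Lysobacter. Neither the harm nor the benefit is established for your host.

1. Build a second vector with trbK inside the transposon, driven by BBa_J23108 with a ribosome-binding site designed for 50,000 units in the De Novo DNA calculator.
2. Mate each vector at 1:1 and 10:1, and include recipients without donors. Start with LB agar at 30°C, keeping recipient input and mating time identical throughout.
3. Counterselect donors and count both total and edited recipients per mating. The edited fraction alone hides losses.

If both vectors do poorly, crowding, failed protection or failed delivery could be responsible, so try fewer donors and check delivery, trbK expression and host defences. If both do equally well, keep your original. If trbK yields more, build the collection with it at the better ratio.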